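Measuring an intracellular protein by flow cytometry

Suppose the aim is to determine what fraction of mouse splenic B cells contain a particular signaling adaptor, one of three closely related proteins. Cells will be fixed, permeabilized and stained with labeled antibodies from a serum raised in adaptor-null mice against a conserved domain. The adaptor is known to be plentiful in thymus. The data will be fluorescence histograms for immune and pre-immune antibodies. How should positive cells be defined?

Define them against matched B cells that lack the adaptor but retain its relatives. A gate set on pre-immune antibodies misses any cross-reactive antibodies produced by immunization, so cells containing only a paralog could count as positive. The risk is greatest where the target is scarce.

The host's self-tolerance is no guarantee against this. Serum raised against a conserved part of GGA3 in GGA3-null mice binds GGA1 on denaturing immunoblots, even though those mice express GGA1. Whether this extends to other families or to fixed cells is not established, so the reagent must be tested in the cytometer as well as on blots.

Begin with abundance, since expression in thymus does not establish expression in B cells. Purify B cells from mice of the strain and age to be studied, blot them beside thymus, and probe for all three proteins. Load 2–8 ng of purified standards beside 25 µg of lysate, adjusting until the standards bracket the signals.

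Next, identify the bands in a tissue expressing both the adaptor and the paralog in question. The adaptor's band is absent from its knockout. A band that survives there, weakens in a paralog heterozygote and is absent from the paralog knockout belongs to that paralog.

Then, even after a clean blot, run wild-type and adaptor-null B cells with identical staining and instrument settings. Fluorescence that persists in the null cells is not the adaptor. Knockdown cells are a second choice because some target remains. With either, verify by blotting that paralog levels have not changed, since losing a cross-reacting relative would also shift the histogram.

If cross-reaction obscures the result, adsorption against purified paralog is worth trying, followed by the same checks. If the adaptor is undetectable, try cells that express it well.

Report an adaptor-positive fraction only when that population disappears in the matched null sample. Until then, report antibody-reactive cells and name the expressed paralogs as possible sources.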